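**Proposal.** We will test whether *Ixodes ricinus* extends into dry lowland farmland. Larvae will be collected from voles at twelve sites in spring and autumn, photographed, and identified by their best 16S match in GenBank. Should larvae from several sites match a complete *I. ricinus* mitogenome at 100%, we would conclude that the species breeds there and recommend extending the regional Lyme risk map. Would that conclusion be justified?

**Review.** The whole inference could hang on the name attached to one deposited sequence. When many samples are judged against one standard, they all inherit any mistake in it, and their agreement looks like replication. Nothing contradicts the mistake if their real identity is unrepresented among the standards.

Your standard would be the mitogenome, and the overlooked candidate is *I. acuminatus*, which feeds on voles. The 16S region of JN248424.2, a complete mitogenome deposited as *I. ricinus*, matches that species perfectly and groups away from other *I. ricinus*. Twelve sites with *I. acuminatus* could thus produce a convincing range extension for the wrong tick.

Please add a reference audit. List the ticks plausible on voles in this region, and confirm that each has several independently identified 16S sequences, sequencing keyed adults where they are lacking. Build a bootstrapped maximum-likelihood tree from the amplified region alone, and withhold any record that falls outside its named species. Compare your larvae with the other *I. ricinus* records too: one perfect match among otherwise distant ones casts doubt on that record. Redraw the map only where larvae cluster with verified *I. ricinus*, and COI and morphology concur.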